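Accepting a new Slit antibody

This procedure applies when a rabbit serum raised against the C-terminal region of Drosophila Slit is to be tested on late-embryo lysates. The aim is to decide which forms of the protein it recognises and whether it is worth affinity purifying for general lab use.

1. Probe a parallel strip with anti-Slit-N. Its fragment band confirms that the lysate contains cleaved Slit.
2. Probe another with C555.6D at 1:100. Some embryo extracts rarely reveal Slit-C despite cleavage, and labs get different results, so we need our own baseline.
3. Compare the serum with C555.6D around both 40 and 80 kDa, because Slit-C can appear at either position.
4. If both miss the fragment, the lysate may be responsible. Record fragment recognition as unresolved, and purify the serum if it detects full-length Slit specifically.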